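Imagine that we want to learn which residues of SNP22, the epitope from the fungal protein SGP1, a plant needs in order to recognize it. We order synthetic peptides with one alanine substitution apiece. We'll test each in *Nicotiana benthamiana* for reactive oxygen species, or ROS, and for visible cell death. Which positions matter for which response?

Read hastily, your green leaves would say that death needs residues outside SNP22. Yet this segment, which gives ROS without obvious death when free, kills when fused to His-tagged maltose-binding protein.

So begin with the unsubstituted segment. Try peptide at 1, 10 and 50 µM, flanked by full-length protein and solvent-matched inactive peptide. Then try the same residues as a 1 µM fusion against identically purified carrier. If the fusion kills and neither peptide nor carrier does, make every substitution twice: in fusions for death, and in peptides for ROS.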